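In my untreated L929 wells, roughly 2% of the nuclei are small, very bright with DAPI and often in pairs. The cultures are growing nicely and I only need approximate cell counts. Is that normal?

Yes, that's normal. They are almost certainly dividing cells. Condensed chromosomes look small and bright with DAPI, and the pairs are the two sets separating in anaphase or telophase, or newly formed daughter nuclei. Around 2% is just what you would expect in a healthy, growing L929 culture.

For approximate counts, leave them in and carry on. Whether the software calls each pair one cell or two shifts the total by only about 1%, which is less than the usual variation between wells. Just use the same settings throughout, and keep washes gentle because rounded mitotic cells detach easily.

The odd bright nucleus will be apoptotic, typically broken into several uneven fragments instead of a neat, matching pair. A few of those are normal too, and only deserve attention if they become common or growth slows.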